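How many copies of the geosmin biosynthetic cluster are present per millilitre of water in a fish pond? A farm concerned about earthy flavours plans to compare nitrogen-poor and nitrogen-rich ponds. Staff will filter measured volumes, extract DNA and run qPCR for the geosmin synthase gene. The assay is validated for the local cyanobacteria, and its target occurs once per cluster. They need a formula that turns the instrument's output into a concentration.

Begin with the molecule being counted. One gene can misrepresent a cluster when the measurement is expression: in a Microcystis strain lacking nitrogen, RNA-seq readings for different microcystin genes move in opposite directions. The template here is DNA. Each cluster contributes one target whether its genes are transcribed heavily or not at all, so differences among RNAs never enter the calculation.

1. Suppose a reaction starts with N target copies, and each cycle multiplies them by 1 + E, where E is the efficiency. After c cycles there are N × (1 + E)^c copies.

2. Fluorescence crosses the threshold at a fixed amount, T. The quantification cycle, Cq, therefore satisfies T = N × (1 + E)^Cq.

3. Taking logarithms gives a straight line, Cq = b + m × log10(N), with slope m = −1/log10(1 + E). Fit b and m using a dilution series of standards with known copy numbers. Perfect doubling gives a slope of about −3.32.

4. Invert the line for each pond sample to obtain N = 10^((Cq − b)/m). Use values within the range of the standards, with clean blanks and the ordinary check for inhibition.

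5. If each reaction receives v microlitres from an extract of V microlitres, diluted D-fold beforehand, the extract contains N × D × V/v targets.

6. Divide by the W millilitres of water filtered. With one target per cluster, the concentration is N × D × V/(v × W) cluster copies per millilitre. If extraction recovery is measured, divide by that fraction too.

No step requires the cluster's genes to be expressed together, and assaying the others would simply count the same clusters again. Run the one validated marker on replicate water samples and compare the ponds by copies per millilitre.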